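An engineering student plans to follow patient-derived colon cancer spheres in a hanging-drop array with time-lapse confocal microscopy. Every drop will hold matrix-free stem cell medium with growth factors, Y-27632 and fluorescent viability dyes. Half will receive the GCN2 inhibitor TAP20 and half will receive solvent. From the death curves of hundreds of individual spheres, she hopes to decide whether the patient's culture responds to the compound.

**1. Would overlapping drug and solvent curves establish resistance?**

They would not, because every drop contains Y-27632. TAP20 kills core cells within three days in free-floating patient colon cancer spheres grown without this supplement, with no added starvation. In spheres grown with it, the killing disappears. Tracking hundreds of spheres only repeats the same condition. The evidence covers few cultures and results differ between labs, so she must check the effect in her own drops.

**2. How should she arrange the experiment?**

She should form spheres with and without Y-27632 and divide each set between solvent and drug. A workable plate protocol to adapt uses 3,000 cells per ultra-low-attachment well, three days of formation, and 72 hours with 5 µM TAP20. She should image through the cores and compare each treated arm with its own solvent arm.

She should also compare the solvent arms for viability, growth and compaction, since withdrawal can stall growth and hide a response in its own right. If the cells need Y-27632 after dissociation, she can try removing it before dosing, although killing may not return.

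If neither set shows killing, she should confirm that the compound blocks starvation-induced ATF4 in monolayers and that it kills LoVo spheroid cores without Y-27632. She should check TP53, which this killing requires in colon cancer lines but which is not a proven predictor in patient spheres. Lowering glutamine would be exploratory only, as GCN2 inhibition can kill or protect starved cells.

**3. What should she report for each outcome?**

With similar killing in both media, she reports a response and keeps her medium. With none in either and working controls, she reports no killing at that dose and time. If supplemented spheres are negative and unsupplemented ones are untested, or die or stall on solvent, she reports sensitivity as undetermined. If killing occurs only without Y-27632, she presents both sets of curves and does not call the culture resistant.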